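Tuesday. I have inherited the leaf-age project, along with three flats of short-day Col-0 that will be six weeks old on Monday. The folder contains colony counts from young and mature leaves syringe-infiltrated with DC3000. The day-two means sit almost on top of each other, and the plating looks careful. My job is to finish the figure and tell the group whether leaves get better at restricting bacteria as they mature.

What do these counts establish? Only that this strain grows equally at both ages. DC3000 makes coronatine, which activates jasmonate signaling and dampens salicylic acid (SA) defenses. If mature leaves have an advantage, the bacteria could be erasing it. Using a syringe doesn't save me, because coronatine also acts after entry. Above all, I need an existing coronatine-deficient (cor−) mutant beside its parent, with the mutant as my primary comparison.

1. I'll take both ages from the same plants, using adult leaves beyond leaf ten. Young means still dividing over more than half the blade, which I can stage with a cyclin B1 reporter. Merely expanding leaves are intermediate. Mature means full-sized with no senescence.

2. Other labs have had mixed results, so I'll run a pilot to see whether the effect appears here and adjust replication to its size.

3. I'll infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂ and make sure day-zero counts match.

4. At 48 hours, I'll plate eight samples per age and strain, each pooling four discs from separate leaves. I need three independent experiments, so I must sow more seed.

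5. For each strain, I'll calculate D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval. Then I'll test the age × strain interaction.

6. Separately, I'll spray plants with water or 50 µM benzothiadiazole, an SA analogue, and measure PR1 expression after 24 hours. Mature leaves should respond more strongly.

If D is positive for cor− and near zero for wild type, mature leaves have extra resistance that the wild type overcomes. I would call SA suppression likely but unproven. The age difference can persist without NPR1, so I shouldn't credit that pathway alone.

For now, my legend will say only "equal growth of wild-type DC3000."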